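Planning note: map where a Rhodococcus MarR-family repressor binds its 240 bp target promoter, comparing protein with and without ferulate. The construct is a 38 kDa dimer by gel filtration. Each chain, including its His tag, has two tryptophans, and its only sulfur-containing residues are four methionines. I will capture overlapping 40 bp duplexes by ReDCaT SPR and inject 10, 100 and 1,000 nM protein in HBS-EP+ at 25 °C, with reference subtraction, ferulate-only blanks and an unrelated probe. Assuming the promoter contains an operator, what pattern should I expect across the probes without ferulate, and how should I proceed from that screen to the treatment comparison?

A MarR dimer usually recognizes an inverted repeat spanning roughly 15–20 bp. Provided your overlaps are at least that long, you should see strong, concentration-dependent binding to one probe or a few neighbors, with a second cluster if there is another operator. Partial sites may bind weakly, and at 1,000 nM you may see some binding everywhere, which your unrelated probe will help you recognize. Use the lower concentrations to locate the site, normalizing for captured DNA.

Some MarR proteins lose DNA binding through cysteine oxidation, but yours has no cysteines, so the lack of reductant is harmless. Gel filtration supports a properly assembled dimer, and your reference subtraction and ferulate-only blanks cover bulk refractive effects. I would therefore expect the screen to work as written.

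Could the four methionines cause the trouble that a cysteine would? They can oxidize to sulfoxides, but they have no free thiol and cannot form disulfides, either within a dimer or between dimers. The composition you give includes the tag, so no thiol is hiding there. DTT would have no disulfide to reduce, and there is no reason to put a redox comparison ahead of the mapping.

Go ahead in ordinary HBS-EP+. Align the positive probes, then truncate their shared sequence from each end until binding falls away, which defines the site. Titrate protein on a duplex containing that site and choose a concentration near half-saturation, since excess protein could hide a change in affinity. Inject it with and without ferulate at matched pH and solvent, subtract the reference and ferulate-only blanks, and compare responses normalized to captured DNA. A fall with ferulate would indicate that it weakens operator binding. An unchanged response would mean that free ferulate has no detectable effect under these conditions. Either result answers the comparison you set out to make.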